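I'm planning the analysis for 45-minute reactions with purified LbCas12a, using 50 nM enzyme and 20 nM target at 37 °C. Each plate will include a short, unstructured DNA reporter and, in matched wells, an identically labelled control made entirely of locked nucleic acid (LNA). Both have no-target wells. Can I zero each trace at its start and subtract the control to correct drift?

Whenever a modified molecule stands in for zero, ask whether some activity survives, because a responsive assay can magnify it. An overexpressed "uncoupled" adrenaline receptor still signals, for instance, probably through amplification.

For that to bias your subtraction, Cas12a would have to cut the control, making you remove real signal along with drift. This can happen with fully 2′-O-methyl, fully phosphorothioate or partly LNA reporters, although experience varies between labs and each should check its own traces.

Your control, however, has LNA at every position. That protects short strands from purified LbCas12a under these conditions for far longer than 45 minutes, and the no-target wells you already have provide the ordinary check. Go ahead: zero the traces, subtract the mean control at each time, and fit the initial slopes.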